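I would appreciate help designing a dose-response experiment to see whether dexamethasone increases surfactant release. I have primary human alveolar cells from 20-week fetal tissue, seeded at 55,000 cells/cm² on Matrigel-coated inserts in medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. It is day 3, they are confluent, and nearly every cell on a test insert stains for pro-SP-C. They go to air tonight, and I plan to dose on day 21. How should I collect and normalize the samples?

What stands out is that you are lifting on day 3, before most of your type II cells have appeared. The first sheet is type I-like. HTII-280+ type II cells accumulate on it afterward and do so better submerged, so lifting tonight would leave fewer of the cells whose secretion you want to measure. Your stain does not show readiness, because nearly all of these immature cells express pro-SP-C.

1. Leave medium in both chambers until day 14, replacing it every two to three days. This is the change that matters most. Expect type II cells to reach roughly one cell in ten.
2. Stain submerged spares on days 3, 7, 14, and 21, and calculate 100 × HTII-280+ cells / total nuclei. Record positive cells per area too, so that loss of other cells cannot pass for growth. The evidence for these dates is thin, so let the plateau set the lift for this lot.
3. Remove the apical medium at about day 14, keeping the same formulation below. A week in air matures junctions and surfactant production, and you can still dose on day 21.
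4. Keep a few inserts that are lifted tonight and a few that are never lifted. Comparing them with the main set at the same age separates the effect of air from that of time.
5. Before dosing, check maturation on spares by junction imaging and phosphatidylcholine content.
6. Rinse off accumulated surfactant, then add vehicle or dexamethasone below, with equal solvent and replicate inserts at each dose. Finish by day 28.
7. After a fixed interval, collect equal-volume apical washes, spin out loose cells, and assay phosphatidylcholine. Assay homogenates separately, since cell content alone cannot demonstrate release.
8. Report release both per insert and per HTII-280+ cell, using counts from matched inserts at each dose. This distinguishes having more type II cells from getting more secretion out of each.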